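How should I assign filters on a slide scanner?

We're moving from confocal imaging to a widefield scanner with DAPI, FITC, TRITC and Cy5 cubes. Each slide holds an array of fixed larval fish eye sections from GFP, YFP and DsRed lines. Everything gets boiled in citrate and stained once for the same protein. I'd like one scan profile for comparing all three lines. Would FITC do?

Choose Cy5 with a far-red secondary. Your boil may well silence GFP while leaving YFP and DsRed glowing. A FITC cube passes YFP emission and a TRITC cube passes DsRed, so either choice could create an apparent difference between lines that consists wholly of reporter. Adding lithium borohydride is no guarantee, as both proteins can survive that too.

Not every lab sees the same behaviour, so spend one unstained array finding out. Include non-transgenic siblings, scan with the exposures you intend for staining, boil exactly as usual, and rescan. Turn off automatic exposure so that the images are comparable. A cube is free for a particular line only if its reporter cells now match the treated siblings. For a shared profile, that must be true of all three lines.

Then include no-primary sections from every line in the real run. Cy5 signal that depends on the primary is what you should compare, and any remaining reporter gives you a handy cell marker.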